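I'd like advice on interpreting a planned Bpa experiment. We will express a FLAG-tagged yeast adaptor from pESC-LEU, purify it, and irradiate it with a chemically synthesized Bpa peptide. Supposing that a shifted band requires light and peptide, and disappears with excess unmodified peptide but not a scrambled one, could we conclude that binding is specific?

A stock vector paired with a specialized readout is worth a moment's thought, since laboratory backgrounds can have effects that get mistaken for findings. In *Vibrio fischeri*, a deletion made for easier handling can, for unknown reasons, make a nearly ineffective regulator look like a repressor.

pESC-LEU does have such a complication. A leucine tRNA gene, starting 463 nucleotides before the LEU2 start codon, reportedly impairs Bpa incorporation greatly. That is why people delete its HpaI–SfoI segment before building amber constructs.

For this to matter, though, yeast ribosomes must be inserting Bpa at an amber codon. Your Bpa enters by chemical synthesis, and the yeast only supplies an ordinary protein. Use the vector as it is and run your planned competitions. That pattern would support direct, sequence-specific binding between the peptide and the adaptor.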